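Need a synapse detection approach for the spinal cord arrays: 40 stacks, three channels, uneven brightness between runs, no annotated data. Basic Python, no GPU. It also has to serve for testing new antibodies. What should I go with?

I'd use the probabilistic synapse detector from Simhal and colleagues (2017). It was designed for array tomography, needs no training data and runs on a CPU. The companion Synaptic Antibody Characterization Tool applies it to antibody testing, and Python code is available.

You define a synapse as adjacent presynaptic and postsynaptic puncta of a minimum size. Start with about 0.2 by 0.2 µm across two consecutive sections, then try probability thresholds from 0.9 down to 0.5. It scores each section against its own background, which absorbs much of the brightness variation, though it can't rescue poor staining. Align the stacks first and mask out empty resin and large cell bodies. For spinal cord, compare within laminae and remember that gephyrin covers glycinergic as well as GABAergic synapses.

Hand mark 100 to 200 synapses in crops from bright and dim runs, tune on half, check on the rest, and then freeze the settings for all 40 stacks. Rerun with one channel rotated to estimate chance detections. Rank new antibodies against the same target mainly by the fraction of puncta lying beside a trusted partner marker, but choose dilutions by detected synapse density. With this detector, diluting a good antibody tends to remove synaptic and stray puncta together, so the fraction can hold while you miss most synapses. That may differ in cord or with poor antibodies, so check both numbers on a short dilution series.

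If the code proves awkward, background subtraction, thresholding and 3D labeling in scikit-image make a reasonable substitute. Try ilastik if uneven background defeats both, as it needs only a few painted examples.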